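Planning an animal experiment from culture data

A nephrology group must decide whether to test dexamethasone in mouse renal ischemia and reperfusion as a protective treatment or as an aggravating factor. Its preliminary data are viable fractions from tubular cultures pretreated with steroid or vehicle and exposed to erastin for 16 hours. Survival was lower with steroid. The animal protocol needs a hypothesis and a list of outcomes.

The hypothesis inherits any error in the direction of the culture effect, so establish that direction first. Dexamethasone can increase erastin killing at 16 hours yet decrease it at 24. Glutathione depletion probably explains the early harm, while receptor-mediated ferritin induction and a smaller labile iron pool probably explain the later benefit.

Repeat the cultures with constant pretreatment, sampling until control death is extensive. For every replicate and time, compute R as viability with steroid and erastin over viability with vehicle and erastin. Test the treatment-by-time interaction, and assay glutathione, ferritin and labile iron in early and late samples.

If R remains below 1 or merely returns to it, an aggravation hypothesis is reasonable. If it climbs convincingly above 1, confirm protection with LDH and C11-BODIPY, then plan two-sided tests and both early and late tissue collection. Culture timings should not be copied into animals, because reversal is documented in only one line and the iron mechanism remains unproven.

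List tubular death, creatinine and urea, and myeloid infiltration as separate outcomes. Dexamethasone can spare tubular cells without improving kidney function.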